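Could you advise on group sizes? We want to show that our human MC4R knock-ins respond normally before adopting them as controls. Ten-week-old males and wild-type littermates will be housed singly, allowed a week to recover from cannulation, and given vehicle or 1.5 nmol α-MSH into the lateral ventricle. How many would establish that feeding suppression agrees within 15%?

Before counting mice, notice that your claim of equivalence rests on one powerful stimulus. When an outcome needs only part of the available activity, much of that activity can vanish unnoticed. Yeast with a splicing defect, for instance, can still grow on selective plates, because a little correctly spliced marker RNA is enough.

Your injection probably supplies far more receptor activation than appetite suppression requires. Extra animals would just make a misleading match more precise, and you could adopt an impaired control.

Even the natural agonist hides reduced sensitivity at nanomole doses. Humanized mice can respond normally to about 200 pmol yet fail at 40 pmol. Pilot three- to fivefold steps in wild-type littermates to find the smallest reliable dose, then pair it with five times as much α-MSH. Vehicle, 40 and 200 pmol are reasonable starting points. Budget provisionally for ten mice per genotype, and use the pilot's variance to size the experiment for the genotype-by-dose interaction.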